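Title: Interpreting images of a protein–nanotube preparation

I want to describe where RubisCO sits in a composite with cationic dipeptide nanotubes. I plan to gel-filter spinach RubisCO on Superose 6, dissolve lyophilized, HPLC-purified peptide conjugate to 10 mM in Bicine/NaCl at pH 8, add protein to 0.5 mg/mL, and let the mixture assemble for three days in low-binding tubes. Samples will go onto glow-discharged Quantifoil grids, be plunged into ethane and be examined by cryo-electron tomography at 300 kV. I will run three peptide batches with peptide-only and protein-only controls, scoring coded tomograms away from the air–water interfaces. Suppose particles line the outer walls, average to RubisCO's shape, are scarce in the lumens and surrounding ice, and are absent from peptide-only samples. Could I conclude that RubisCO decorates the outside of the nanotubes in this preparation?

I start by asking what else could put RubisCO-shaped particles along a nanotube wall. In a single projection, protein lying above or below a tube could appear attached or enclosed, but tomography resolves that ambiguity in depth. The missing wedge blurs the top and bottom of each tube, yet a particle roughly twelve nanometers across should still be clearly placed relative to the side walls. Peptide aggregates are another candidate, but their absence from peptide-only samples and an average resembling RubisCO, which can be compared with the protein-only sample, make that unlikely.

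Could grid preparation create the pattern? Blotting and adsorption at the air–water interface can deplete free protein, so empty surrounding ice would be weak evidence alone and would not establish the fraction bound. However, depletion does not readily explain particles lining walls away from those interfaces across three batches. Vitrification also avoids the drying and staining that could deposit protein onto tubes. Attraction between a cationic surface and RubisCO, which is negatively charged at pH 8, gives a straightforward mechanism.

I also consider the peptide's history. HPLC purification often leaves trifluoroacetate, which at this peptide concentration could influence pH or assembly, and three days of incubation might cost some enzyme activity. Those possibilities could matter for explaining binding or claiming catalysis, but they would not change where the particles sit in the material actually imaged. Similarly, the lumens might be sparsely occupied because they are narrow or inaccessible, which would explain the exterior location without contradicting it. Unfolded protein could escape recognition, but the claim does not require accounting for every molecule.

Given those observations, I would conclude that RubisCO decorates the outside of the nanotubes in this preparation, and I would go ahead as planned. I am quite confident that the risk of misidentifying or misplacing the particles is small, because the method directly measures location and the conclusion stays within what was observed.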